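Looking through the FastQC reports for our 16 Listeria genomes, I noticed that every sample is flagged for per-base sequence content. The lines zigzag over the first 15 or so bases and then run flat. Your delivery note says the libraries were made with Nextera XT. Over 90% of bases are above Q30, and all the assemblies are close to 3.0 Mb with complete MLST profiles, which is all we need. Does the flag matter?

No, the flag doesn't matter here. The Nextera XT transposase prefers certain sequences when it cuts DNA, so the first 15 or so bases have an uneven composition, which FastQC routinely flags. Those bases are real genomic sequence, so there is no need to trim them or reassemble.

The flat lines afterwards, high Q30, expected genome size and complete MLST profiles all point to good data. Go ahead and use the results as they are.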